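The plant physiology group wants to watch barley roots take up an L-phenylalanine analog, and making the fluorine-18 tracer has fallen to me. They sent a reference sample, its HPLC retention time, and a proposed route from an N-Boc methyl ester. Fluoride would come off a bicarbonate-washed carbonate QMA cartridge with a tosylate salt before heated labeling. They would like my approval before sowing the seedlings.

Those roots could receive almost as much D as L. Base removes this precursor's alpha proton readily, and choosing tosylate over hydroxide buys very little. The bicarbonate wash actually leaves the eluate more basic than plain water would, so I am dropping it. My bigger change is to use N-trityl and tert-butyl protection, which should hold the configuration even under strongly basic elution. Changing only the ester would help less. I am extrapolating from tyrosine derivatives, so before approving I will run racemate, precursor, and labeled product by chiral HPLC.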